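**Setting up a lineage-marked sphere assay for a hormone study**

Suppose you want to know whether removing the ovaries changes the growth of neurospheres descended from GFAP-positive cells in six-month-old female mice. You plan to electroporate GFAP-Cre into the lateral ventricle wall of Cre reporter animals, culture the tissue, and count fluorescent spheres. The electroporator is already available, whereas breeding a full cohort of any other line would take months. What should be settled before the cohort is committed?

**Main risk.** Settle whether the delivery route reaches sphere-forming cells. In the striatal wall of young adult males, electroporation essentially misses them. Unlabeled spheres grow normally, while labeled cells stall as transient clusters of no more than 5-10 cells. Whether females behave alike is unsettled, so assume neither outcome and run a small comparison with tamoxifen-induced GFAP-CreERT2, the default method for labeled spheres.

**Adjustments to skip.** In males, the failure persists with Nestin or CAG promoters, an eight-week chase, passaging, FGF2 and LIF. Finding labeled olfactory bulb neurons is no shortcut either, since a few appear even when no spheres are labeled.

**Procedure.**

1. Cross hGFAP-CreERT2 with Rosa26-stop-Tomato, or obtain such animals, and set aside about six females of the study age.
2. Electroporate three with your GFAP-Cre plasmid, using the intended settings.
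3. Give the other three two gavages of tamoxifen in 9:1 corn oil:ethanol. Start from the dose approved for the line, because 750 mg/kg, though effective, is unusually high.
4. One week later, dissociate each animal's ventricle wall and plate it with 20 ng/ml EGF.
5. Supply EGF and 2% B27 every week.
6. Tally full-sized labeled spheres apart from small labeled clusters. Passage at two weeks to reveal colonies that do not persist.

**Decision.** Expect full-sized red spheres from the tamoxifen group. Their label represents GFAP-positive cells across the niche, with no specificity for ventricular contact, which suits a question about the GFAP lineage. Electroporation earns a place in the study only by producing full-sized red spheres too. If they appear with tamoxifen alone, breed the GFAP-CreERT2 cohort and give the ovariectomized and sham groups the same induction.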